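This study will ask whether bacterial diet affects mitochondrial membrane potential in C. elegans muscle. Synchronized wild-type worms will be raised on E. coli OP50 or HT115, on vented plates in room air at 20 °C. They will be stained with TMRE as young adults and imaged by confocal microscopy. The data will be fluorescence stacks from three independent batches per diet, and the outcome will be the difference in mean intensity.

We will measure background-subtracted mitochondrial TMRE intensity per worm, blind to diet and at fixed settings, and compare diets while accounting for batch. Analysis with and without stained puncta becomes necessary when they are common, as in wild type after severe hypoxia. Those puncta nearly all coincide with mitochondrial protein aggregates in muscle, and their relation to potential is unknown. Our animals remain in room air, where puncta are few. We will therefore use the whole mitochondrial signal, with no correction for puncta.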